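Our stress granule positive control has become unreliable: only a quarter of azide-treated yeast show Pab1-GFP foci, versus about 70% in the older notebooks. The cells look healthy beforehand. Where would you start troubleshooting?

I'd start with the azide and the medium's pH. Azide enters cells as the uncharged acid, so less acidic medium weakens it. Make fresh stock and match the old recipe and dose, typically 0.5% for 30 minutes.

Next, check handling. Granules dissolve after washout, so mount cells in their treatment medium and image immediately. Harvest consistently at OD600 0.4 to 0.6, and take z-stacks, since single planes miss foci. Rescoring some old images will reveal any drift in counting.

Split one culture between old stock, fresh stock, fresh stock in pH 4.5 medium, and ten minutes at 46°C, keeping untreated controls. If only heat works, titrate azide dose and time. If you wash in sugar-free medium first, also try adding azide directly, since washing can blunt low doses, though that may not hold for granules at 0.5%. If heat also fails, check the imaging and restreak from the freezer. Never acidify concentrated azide, which releases toxic gas.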